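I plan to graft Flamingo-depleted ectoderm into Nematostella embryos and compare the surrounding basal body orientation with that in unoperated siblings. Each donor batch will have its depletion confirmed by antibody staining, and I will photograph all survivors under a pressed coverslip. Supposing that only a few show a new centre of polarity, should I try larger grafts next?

Most people would blame a failed knockdown, but your staining covers that. What concerns me is that your comparison removes the entire implant, so anything caused by its mere presence looks specific. Biochemists meet this when a ubiquitin-tagging reaction needs a carrier protein, yet works, for unknown reasons, with a version that cannot carry ubiquitin. Leaving the protein out makes it look chemically active.

Your occasional centres might likewise owe nothing to Flamingo, and larger grafts would not resolve that. In Clytia, an incompletely integrated patch can act as an aboral pole and redirect distant cells, probably through strain or altered adhesion. Core polarity knockdowns there reverse aboral neighbours while sparing oral and lateral ones, and show no reversal near the Wnt3 source.

For Nematostella this is a suspicion, so next try equally sized control grafts, and stop pressing the embryos. Take deep cortical actin stacks, record graft position, and flag protrusions, rosettes and rings of elongated cells before viewing polarity. Centres that follow poor integration in both groups would implicate the surgery. Judge Flamingo only from flush, unflagged grafts.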